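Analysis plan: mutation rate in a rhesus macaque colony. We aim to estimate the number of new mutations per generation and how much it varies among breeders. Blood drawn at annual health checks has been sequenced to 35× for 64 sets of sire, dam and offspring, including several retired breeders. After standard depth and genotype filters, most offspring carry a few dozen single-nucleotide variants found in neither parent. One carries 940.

The count of 940 rests on parental blood, where an expanded clone with a deletion can hide transmitted alleles while depth still passes filters. Before estimating any rate, we will plot these calls by position. If they concentrate in one region, we will compare each parent's heterozygous-to-homozygous ratio there with the colony's and look for stray alternate reads. Lost heterozygosity with such reads in one parent will mark the calls as inherited. We will then mask the region, reduce the callable genome accordingly and recount. Only a dispersed excess will be considered possible hypermutation.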